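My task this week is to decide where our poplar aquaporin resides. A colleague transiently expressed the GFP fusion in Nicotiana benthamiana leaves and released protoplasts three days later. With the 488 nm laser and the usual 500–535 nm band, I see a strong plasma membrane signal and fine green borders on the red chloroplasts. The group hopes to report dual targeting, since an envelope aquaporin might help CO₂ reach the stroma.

I need to establish that those borders are GFP before I name a membrane. Chloroplasts can produce green outlines unaided, however far away chlorophyll's main peak lies.

I will prepare GFP-free protoplasts and match power, gain and display. My main effort goes into green-channel lifetime imaging of the borders, with the plasma membrane and chloroplast interior as internal references. GFP should be near 2–3 ns and autofluorescence probably shorter. Unmixing against GFP and unlabeled chloroplast spectra is my fallback.

Then I will scan wavelengths and retake the images, trying 482 nm excitation and 525–542 nm detection first. Borders that lack GFP's lifetime, or drop out while the cell surface remains bright, go down as autofluorescence. Borders that pass go on to markers or immunogold.

The evidence for this artifact is slim, and real envelope proteins exist, so my own measurements must decide. Meanwhile, I will tell the group that we have a plasma membrane protein and possible chloroplast autofluorescence, with no basis yet for a claim about CO₂ transport.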